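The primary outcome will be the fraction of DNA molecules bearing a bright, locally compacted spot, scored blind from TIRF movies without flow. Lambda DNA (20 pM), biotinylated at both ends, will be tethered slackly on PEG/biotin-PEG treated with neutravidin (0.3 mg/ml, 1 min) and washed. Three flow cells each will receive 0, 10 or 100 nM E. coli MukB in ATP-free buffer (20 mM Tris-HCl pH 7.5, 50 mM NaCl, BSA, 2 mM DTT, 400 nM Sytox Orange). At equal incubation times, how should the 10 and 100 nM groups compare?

MukB can bind and condense DNA without ATP, by bridging segments and associating with other MukB molecules. Slack tethers leave DNA available to gather into a spot, and 50 mM NaCl favours binding. Because free DNA is washed away, the few tethered molecules should not appreciably deplete either protein concentration.

Sytox Orange does more than report DNA: it lengthens and unwinds the helix and can nick it under illumination. On torsionally constrained molecules, intercalation can create plectonemes that resemble compacted spots. However, ordinary end-biotinylated lambda is mostly free to swivel or already nicked, so these should be uncommon, and the protein-free cells will reveal them. At 400 nM the dye may also weaken MukB binding, but it would have to nearly abolish compaction to hide a tenfold concentration difference, which is unlikely.

The surface could also adsorb MukB or pin DNA into bright patches. PEG and BSA limit both effects, and near-neutral neutravidin has little attraction for DNA. Any protein loss would affect 10 nM proportionally more, widening the difference. Tris and 2 mM DTT should leave both MukB and the biotin anchors intact.

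The 100 nM group should therefore show a higher fraction of molecules with a compacted spot than the 10 nM group, probably with earlier and brighter spots, while the protein-free group shows mainly transient fluctuations. The increase need not be tenfold, since cooperative assembly may leave 10 nM near background, whereas long incubation could narrow the gap as the fraction approaches its ceiling.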